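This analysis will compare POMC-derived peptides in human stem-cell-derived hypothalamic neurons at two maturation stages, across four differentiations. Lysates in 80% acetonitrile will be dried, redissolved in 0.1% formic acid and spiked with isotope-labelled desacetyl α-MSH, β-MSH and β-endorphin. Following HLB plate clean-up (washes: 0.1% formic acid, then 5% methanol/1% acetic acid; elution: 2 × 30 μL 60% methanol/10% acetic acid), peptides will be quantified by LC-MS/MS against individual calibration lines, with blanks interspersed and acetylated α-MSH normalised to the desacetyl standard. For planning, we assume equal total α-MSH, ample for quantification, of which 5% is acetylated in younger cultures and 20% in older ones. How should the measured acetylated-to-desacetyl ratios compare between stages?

The acetylated-to-desacetyl ratio will be calculated for each sample and compared between stages within each differentiation. The planning values give 5/95 in younger cultures and 20/80 in older ones.

Acetylated α-MSH is slightly more hydrophobic and has no labelled standard of its own, so any selective loss on the HLB plate would go uncorrected. However, both forms should be retained through a 5% methanol wash and released by 60% methanol with 10% acetic acid. More importantly, both stages undergo the same clean-up, with similar lysates and equal total α-MSH, so a fractional loss cancels in the comparison. Even if the acetylated form were recovered only 70% as well, the ratios would be 0.037 and 0.175, leaving the fold difference unchanged. Erasing it would require relative recovery to differ nearly fivefold between stages, which is implausible here.

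The measured ratio should therefore rise from about 0.053 in younger cultures to about 0.25 in older cultures, an increase of roughly 4.75-fold.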